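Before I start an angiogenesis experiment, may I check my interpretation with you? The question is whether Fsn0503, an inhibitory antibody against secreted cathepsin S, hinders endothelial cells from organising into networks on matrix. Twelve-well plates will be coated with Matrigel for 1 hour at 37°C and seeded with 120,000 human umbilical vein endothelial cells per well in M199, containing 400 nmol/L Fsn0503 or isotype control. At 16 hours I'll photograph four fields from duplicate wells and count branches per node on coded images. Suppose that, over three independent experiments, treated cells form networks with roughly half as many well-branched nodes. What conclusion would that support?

Network formation on Matrigel requires endothelial cells to attach, extend, move and remodel their surroundings. An antibody inhibiting a secreted matrix-degrading protease could reasonably disturb this, and the isotype comparison accounts for the general effects of adding roughly 60 μg/ml of IgG.

Toxicity is the main alternative, since sick cells also branch poorly. To halve the well-branched nodes, however, it would have to impair a substantial share of the cells within 16 hours and be peculiar to Fsn0503. An antibody against a secreted protease has no obvious route to such rapid killing, particularly without active complement. Stress from the medium would affect both groups, and preservative matters only if the preparations differ. Extensive injury should also appear in the photographs as rounded cells and debris. Toxicity is therefore unlikely, and an endpoint live/dead stain would be a simple confirmation. Reduced proliferation is a weaker explanation still, because little division occurs during this assay.

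The result would support the conclusion that Fsn0503 hinders endothelial network formation on Matrigel, roughly halving the number of well-branched nodes at 400 nmol/L. This is consistent with extracellular cathepsin S contributing to that organisation and counts as in vitro evidence of antiangiogenic activity. It would not identify whether matrix cleavage, movement or junction stability was the affected step, or establish an effect on vessels in vivo, but it would answer the question posed.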